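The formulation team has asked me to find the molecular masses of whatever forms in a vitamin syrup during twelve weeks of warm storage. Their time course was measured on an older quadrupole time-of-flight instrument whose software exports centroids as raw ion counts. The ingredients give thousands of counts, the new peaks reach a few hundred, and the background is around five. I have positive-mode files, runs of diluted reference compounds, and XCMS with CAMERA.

Electrospray usually divides a compound among one dominant ion and several weaker adducts or fragments, and the spacing between them is what lets CAMERA deduce a mass. A degradation product at 300 counts might have a sodium adduct at 40. That is well clear of this background, yet centWave's default prefilter rejects anything without three scans of at least 100. I could end up with lovely growth curves and no masses for the products. The rejection precedes the signal-to-noise test, so changing `snthresh` alone would be useless.

The evidence for this problem comes from a small amount of TripleTOF work. Still, the cutoff is an absolute number, and my counts are similarly low. Processing a reference run with and without it will tell me whether it bites here.

I will begin with references diluted to roughly the products' intensity, plus some stronger ones, spanning the gradient from the earliest peaks onward. From their raw spectra I will note which adducts and fragments elute with each parent.

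Next comes the change that matters most: `CentWaveParam(ppm = 15, peakwidth = c(5, 20), snthresh = 6, prefilter = c(0, 0), mzdiff = 0.01, noise = 0)`, with width and tolerance checked against this system. I accept a longer run and a bulkier table. Afterward I can try stricter prefilter and `snthresh` values, backing off when noted ions disappear.

I will annotate once after `groupFWHM` and again with `groupCorr` included, reducing the correlation requirement if it pulls true relatives apart. Then I will tally correct reference masses and sort the failures into undetected partners, misplaced partners and absent rules.

Finally, I need chromatogram overlays, because a real dehydration product has the same mass as a water loss in the source. Odd mass errors get investigated too. Any growing feature still on its own will be reported as an assumed [M+H]+ awaiting confirmation.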